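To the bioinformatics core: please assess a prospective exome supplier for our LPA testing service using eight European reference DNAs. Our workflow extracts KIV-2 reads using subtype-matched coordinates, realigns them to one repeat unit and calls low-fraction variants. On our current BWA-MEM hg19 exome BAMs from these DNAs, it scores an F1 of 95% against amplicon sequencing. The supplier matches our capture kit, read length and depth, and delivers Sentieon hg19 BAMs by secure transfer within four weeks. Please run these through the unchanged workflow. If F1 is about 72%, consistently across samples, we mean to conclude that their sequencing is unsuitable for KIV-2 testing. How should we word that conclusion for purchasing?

We would be looking at a fall from 95% to 72% on the same DNAs, so ancestry, repeat number and errors in the amplicon truth set are shared between the two arms and can hardly explain it. Capture kit, read length and depth match too. Eight samples is modest, but a drop that large in all of them would not be noise. It would tell us something systematic differs, without telling us what.

We are changing two things, though: who makes the reads and who aligns them. Ordinarily the second would hardly worry us, since Sentieon's aligner is designed to reproduce BWA-MEM and both sets use hg19. But KIV-2 reads fit several nearly identical reference copies, and their placement or survival can depend on alignment settings, the exact reference file and post-processing. We have not established that any of those match.

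Doesn't our own realignment erase such differences? Only for the reads we extract, and we extract by coordinates in the delivered BAM. Reads placed outside those intervals never reach the single repeat unit, while homologous reads placed inside them can turn differences between repeat types into false low-fraction variants. Either could depress F1 in every sample with perfectly good sequencing. Poor libraries or base errors could do so too, and the unchanged workflow cannot tell these causes apart.

We can separate them without more sequencing. Converting the complete BAMs back to paired reads and running our own alignment removes the supplier's placement decisions. Starting from just the extracted LPA reads would preserve the very selection we are questioning.

We should tell purchasing: "The supplier's delivered BAMs scored about 72% against our 95% and cannot be used as supplied. This does not establish that their sequencing is unsuitable." Upstream processing is a credible but unproven cause. Before judging the sequencing, we should realign all their reads, unfiltered, through our BWA-MEM hg19 pipeline, and reject it only if the deficit persists.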